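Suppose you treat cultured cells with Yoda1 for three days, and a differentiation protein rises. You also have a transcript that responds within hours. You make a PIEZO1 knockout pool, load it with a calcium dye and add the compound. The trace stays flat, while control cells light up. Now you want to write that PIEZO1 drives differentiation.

That trace covers minutes, while your protein had days to respond through other routes. Slow Yoda1 effects often vanish with PIEZO1 loss, even at four days, yet proteins can keep responding where early transcripts are blunted. Labs disagree, so check your own cells. Treat knockouts and controls together, with time-matched vehicle, at least three times. For each endpoint, divide the knockout's log fold change by the control's. Zero means full dependence, and one means none. Before calling any remainder off-target, test validated null clones, because pools can hide functional cells.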